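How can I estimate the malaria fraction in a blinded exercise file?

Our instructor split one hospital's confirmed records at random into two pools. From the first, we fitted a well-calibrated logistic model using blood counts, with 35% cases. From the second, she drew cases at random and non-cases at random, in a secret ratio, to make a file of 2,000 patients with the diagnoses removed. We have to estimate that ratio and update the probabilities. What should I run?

Run the standard expectation-maximisation update on your predictions, starting from π = 0.35:

1. For each original prediction p, calculate a = pπ/0.35 and b = (1 − p)(1 − π)/0.65.
2. Set that patient's updated probability to q = a/(a + b).
3. Replace π with the mean of q, and repeat until it barely changes, always using the original p.

The final π estimates the malaria fraction, and the final q values are your updated probabilities.

This procedure becomes unreliable when a model moves between real hospitals or seasons. Cases and non-cases may then have different blood counts from their training counterparts, and the algorithm reads those differences as a change in prevalence. In that setting you would measure prevalence with confirmed local diagnoses.

Your instructor, though, sampled randomly within each diagnosis from the same source as your training data. The distributions within each class are therefore the same by construction, and only the proportions differ. You need no extra labels. For an interval, bootstrap both files, refitting the model each time.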